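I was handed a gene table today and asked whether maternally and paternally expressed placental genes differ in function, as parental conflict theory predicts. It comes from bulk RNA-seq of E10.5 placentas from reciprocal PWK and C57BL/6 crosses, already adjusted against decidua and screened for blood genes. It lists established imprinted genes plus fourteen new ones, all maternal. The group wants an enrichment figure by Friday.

All fourteen additions point toward the mother, which is the only direction that maternal cells can push. The adjustment doesn't reassure me. Cells lining the invasion front cling to the placenta yet form a sliver of the decidual reference, so their genes stay undercorrected while everything else balances. If I run the enrichment now, I could rediscover the functions of those uterine cells and present them as parental conflict.

I need to settle the input first. I'll check whether the additions lie near parent-specific methylation as often as the established genes do, though its absence wouldn't rule out imprinting. More importantly, I'll look up each in spatial single-cell data. Wherever maternal cells next to trophoblast express one, I can't interpret its ratio, and trophoblast expression won't rescue it.

Friday's figure will use only validated imprinted genes. The fourteen go in a separate table as maternally biased in tissue, with the cause unresolved. I'll add one back only when allele counts from cultured trophoblast or genotype-confirmed fetal cells show the bias.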